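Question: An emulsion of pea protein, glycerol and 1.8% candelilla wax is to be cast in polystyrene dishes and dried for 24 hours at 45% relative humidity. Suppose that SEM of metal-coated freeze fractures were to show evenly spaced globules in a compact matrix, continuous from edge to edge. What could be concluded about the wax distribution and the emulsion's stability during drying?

Model answer: The continuity observed would be one of physical form, while the question concerns composition. Unlike materials can lie side by side on a fracture with no ridge or gap between them, so one kind of continuity does not establish the other.

The images would show only that some wax remains inside. These films can give that very appearance with wax partly segregated to both faces, probably because SEM chiefly detects relief. Inferring a dispersed film or a stable emulsion would risk overstating uniformity.

To decide, recast with wax stained with Sudan III before emulsification. Inspect cross-sections by differential interference contrast at about 200× against a lipid-free control, and survey the air side and underside separately by SEM at 1000–2500×. Dye-rich bands plus globules would indicate partial stratification. Only stain throughout the thickness, supported by both surfaces, would justify "dispersed".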